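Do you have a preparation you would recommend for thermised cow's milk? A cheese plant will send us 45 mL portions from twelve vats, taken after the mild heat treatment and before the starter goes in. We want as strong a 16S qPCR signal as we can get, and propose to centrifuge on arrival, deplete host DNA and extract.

A quick spin-first result could show a weaker signal than these samples are able to give. In host-depleted raw cow's milk, briefly dissolving pelleted casein with a little EDTA leaves Ct almost two cycles above what a larger dose before spinning achieves. That benefit is unconfirmed in heated milk, but the reagent is cheap and the recipe is a sensible place to start.

For all twelve vats, blend 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE into the 45 mL portion, and centrifuge afterwards.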